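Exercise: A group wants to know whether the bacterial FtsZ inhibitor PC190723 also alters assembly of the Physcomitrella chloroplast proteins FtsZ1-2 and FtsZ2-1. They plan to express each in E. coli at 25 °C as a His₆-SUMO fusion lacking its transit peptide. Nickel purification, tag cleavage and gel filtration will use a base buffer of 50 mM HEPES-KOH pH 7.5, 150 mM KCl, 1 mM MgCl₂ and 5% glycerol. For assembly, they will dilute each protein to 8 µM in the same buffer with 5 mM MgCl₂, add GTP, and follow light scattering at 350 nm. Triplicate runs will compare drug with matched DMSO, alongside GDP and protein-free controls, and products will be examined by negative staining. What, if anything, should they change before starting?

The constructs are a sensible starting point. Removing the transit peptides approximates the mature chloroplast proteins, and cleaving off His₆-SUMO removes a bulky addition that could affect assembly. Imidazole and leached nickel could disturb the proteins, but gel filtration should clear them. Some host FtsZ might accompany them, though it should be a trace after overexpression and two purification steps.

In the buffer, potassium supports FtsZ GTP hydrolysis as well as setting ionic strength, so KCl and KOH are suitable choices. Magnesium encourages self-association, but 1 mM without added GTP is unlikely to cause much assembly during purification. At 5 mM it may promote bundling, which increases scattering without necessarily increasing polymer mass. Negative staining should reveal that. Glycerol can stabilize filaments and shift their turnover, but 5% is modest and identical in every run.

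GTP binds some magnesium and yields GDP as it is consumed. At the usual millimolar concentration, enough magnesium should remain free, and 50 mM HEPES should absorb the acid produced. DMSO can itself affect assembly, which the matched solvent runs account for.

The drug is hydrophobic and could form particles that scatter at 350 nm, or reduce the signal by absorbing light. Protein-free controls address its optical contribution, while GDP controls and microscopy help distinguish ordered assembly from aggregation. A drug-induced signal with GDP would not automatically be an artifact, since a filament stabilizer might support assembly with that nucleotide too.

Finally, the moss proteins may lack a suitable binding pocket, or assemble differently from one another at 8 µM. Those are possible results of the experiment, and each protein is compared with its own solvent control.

All of this assumes that the solvent control contains soluble protein waiting for GTP. What supports that at pH 7.5? Only analogy with other FtsZs does, and homologs can differ greatly in solubility. If these two clump beforehand, the controls will simply document a failed preparation.

One could not predict the right pH from the information given, and the chloroplast stroma would suggest only about 8. Limited experimental evidence on these particular moss proteins indicates that they aggregate around neutrality and need a pH near 10. Extra salt tends to worsen aggregation, and sodium inhibits activity.

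I would have them replace HEPES with glycine-KOH from lysis onward, purifying at pH 9.5–10.5 with no more than 150 mM KCl and keeping the magnesium and glycerol. For assembly, they should use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. A quick spin of cleaved aliquots at pH 7.5 and 10, with supernatants run on a gel, would confirm the solubility difference. They should also check that the drug stays intact and dissolved in the new buffer. I am fairly confident in the change, but cannot predict whether either protein will respond to PC190723.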